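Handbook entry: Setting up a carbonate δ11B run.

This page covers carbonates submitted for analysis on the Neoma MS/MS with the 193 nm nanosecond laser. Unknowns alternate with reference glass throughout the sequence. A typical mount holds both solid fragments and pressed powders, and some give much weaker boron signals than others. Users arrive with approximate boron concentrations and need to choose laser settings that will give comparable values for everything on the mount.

1. Pick the diameter on your most boron-poor sample, because it limits precision.
2. Apply it to the glass and all unknowns, within 10 μm, keeping fluence, repetition rate and mode identical. Widening only the sample beam raises δ11B here, whereas older instruments and plasma-loading models suggest a decrease.
3. Leave the diameter unchanged for powders that ablate rapidly. Matching size controls the bias better than matching mass.
4. Whenever you enlarge the beam, include the glass and rerun secondary standards. The rise is not well characterised and varies by material, so no standard correction exists.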